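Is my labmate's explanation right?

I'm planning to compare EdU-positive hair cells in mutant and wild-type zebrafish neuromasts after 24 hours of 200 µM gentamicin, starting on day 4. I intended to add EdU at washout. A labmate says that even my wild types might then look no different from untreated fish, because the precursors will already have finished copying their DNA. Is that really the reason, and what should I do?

That explanation is possible but unproven. Division might instead continue after washout and be obscured by normal growth or too brief a chase. The practical warning stands, though: labeling only afterward can miss the increase even as hair cells return.

Try both 24-hour windows, during gentamicin and from washout, in treated and untreated wild types, chasing each for 48 hours. Take whichever shows extra labeled hair cells into your mutant comparison, spanning both if both do. Without fish for that, put 500 µM EdU in with the drug, chase for 48 hours, and describe your counts as descendants of precursors labeled during exposure.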